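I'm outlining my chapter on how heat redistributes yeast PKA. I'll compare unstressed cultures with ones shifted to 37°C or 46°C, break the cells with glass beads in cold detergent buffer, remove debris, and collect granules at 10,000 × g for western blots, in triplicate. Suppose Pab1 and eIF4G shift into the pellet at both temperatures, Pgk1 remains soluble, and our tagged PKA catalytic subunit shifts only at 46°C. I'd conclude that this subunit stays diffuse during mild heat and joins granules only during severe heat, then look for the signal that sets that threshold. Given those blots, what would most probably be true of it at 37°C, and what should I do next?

The pellet at 46°C could contain granules, but it could also contain heat-denatured kinase. Soluble Pgk1 argues against unbroken cells and wholesale precipitation, though it says little about a less stable protein. Triplicates deal with chance variation, and the shift at 46°C shows that the tag is detectable in a pellet.

Your threshold, however, rests on the negative result at 37°C. To reach that pellet, the subunit must stay attached to something large through bead beating, dilution, detergent and cold. Pab1 and eIF4G show that their own assemblies survive, but they are RNA-binding components held by many contacts. A kinase recruited loosely to those same granules could wash off within minutes, and one in separate, small or liquid foci might never sediment. Neither control excludes this.

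Temperature makes that loss particularly plausible. Mild heat tends to produce dynamic, reversible assemblies, while severe heat produces more solid ones that trap their contents. A subunit present in foci at both temperatures could therefore give exactly your blots, with the apparent threshold marking a change in how firmly it is held. Yeast Tpk2 and Tpk3 can associate with RNA granules, although the isoforms differ, and I would be less confident if yours is Tpk1.

My expectation, with moderate confidence, is that at 37°C the subunit is already partly in foci, through an association that does not survive your extraction. Before searching for a signal, image it in live cells, expressed from its own locus with a monomeric fluorescent tag, alongside a granule marker. Compare all three conditions at your harvest times, holding the temperature on the stage. If foci appear at 37°C, the chapter becomes one about what stabilises the association during severe heat.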